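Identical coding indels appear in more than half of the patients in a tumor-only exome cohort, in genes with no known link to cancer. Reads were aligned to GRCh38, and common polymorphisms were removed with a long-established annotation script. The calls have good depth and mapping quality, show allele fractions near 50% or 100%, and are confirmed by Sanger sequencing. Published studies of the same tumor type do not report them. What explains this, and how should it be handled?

These are almost certainly common germline indels that escaped filtering. The likeliest reason is that the old script uses outdated or GRCh37 frequency data. Even lifted to GRCh38, gnomAD v2.1.1 can lack very common coding alleles, which then pass as novel at any cutoff. Inconsistent indel representation is the other main possibility. Sanger confirms that they exist, but not that they are somatic, and published studies with matched normals would have subtracted them.

Look up several in the gnomAD v4 browser, inspecting neighboring positions and quality flags too. High frequencies settle it, and frequencies near 100% mean the reference carries the rare allele.

Normalize with bcftools norm against your alignment reference, then reannotate with gnomAD v4 exomes and genomes plus any local population database, since each has gaps. Keep missing values distinct from zero, and remove variants above 0.1% in any major population. Redo the whole call set, since substitutions may also be affected, and check new removals for known drivers. Test any recurrent survivors in normal DNA.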